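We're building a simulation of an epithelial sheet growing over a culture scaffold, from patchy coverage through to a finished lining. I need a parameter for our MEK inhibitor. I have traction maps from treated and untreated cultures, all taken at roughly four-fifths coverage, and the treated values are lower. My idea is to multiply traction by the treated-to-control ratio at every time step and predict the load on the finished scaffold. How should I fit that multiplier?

A single multiplier could get the direction of the final effect wrong. Untreated traction may collapse to around a third at closure while inhibited traction holds steady, lifting your ratio above one.

Before fitting, measure both groups together at 80% and 100% coverage, with equal culture age and dosing time, in at least three independent experiments. Estimate how ln(treated / control) changes between states, with a confidence interval. If it changes, add intermediate coverages and give each group its own curve of absolute traction. This behavior is only thinly documented, so take its size and threshold from your measurements.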